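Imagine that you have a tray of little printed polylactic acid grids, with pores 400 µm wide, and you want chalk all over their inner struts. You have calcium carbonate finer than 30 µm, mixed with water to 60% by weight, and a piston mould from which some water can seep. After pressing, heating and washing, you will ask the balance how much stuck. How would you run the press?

Most of you would ease the piston down at a millimetre or two per minute, see the force arrive, and assume that the job was done. People who do this work find that it gives a meagre coat. The same force delivers more ceramic when you get there faster, until the benefit runs out at around 100 mm/min. So sacrifice one grid to learn its yield force, and set your target beneath it. Then send the piston directly to that target at 100–200 mm/min.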